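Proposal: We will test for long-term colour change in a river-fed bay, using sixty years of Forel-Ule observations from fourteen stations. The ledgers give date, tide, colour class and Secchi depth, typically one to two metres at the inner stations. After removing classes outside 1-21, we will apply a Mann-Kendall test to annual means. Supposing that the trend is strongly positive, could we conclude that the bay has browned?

Review: The analysis compares numbers across decades, with nothing to show that the same numbers were always available to the observer. A measuring device with a short range turns everything beyond it into a top value or a gap. Replace it with one of longer range, and the average rises by itself.

Here the device is the colour comparator, and the murky inner stations are the likeliest to have exceeded it. If early crews could go no higher than 11, water of class 16 was entered at least five classes too low, or not at all. Those entries would pass the proposed range check, and an unchanged bay could yield a convincing trend.

This is plausible because the scale joins two sets, Forel (1-11) and Ule (12-21), and older surveys may have carried only the first without saying so. Before claiming browning, the authors should select samples with Secchi depths of about 2 m or less and count, for each year, the readings of 12 or more. The expected count is that year's number of turbid samples multiplied by the share reaching 12 in full-scale years. Years with almost none, where many are expected, were probably capped, particularly if 11s or blanks accumulate. Please exclude such periods whole, test only from the point where Ule classes appear consistently, and report how the trend changes.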